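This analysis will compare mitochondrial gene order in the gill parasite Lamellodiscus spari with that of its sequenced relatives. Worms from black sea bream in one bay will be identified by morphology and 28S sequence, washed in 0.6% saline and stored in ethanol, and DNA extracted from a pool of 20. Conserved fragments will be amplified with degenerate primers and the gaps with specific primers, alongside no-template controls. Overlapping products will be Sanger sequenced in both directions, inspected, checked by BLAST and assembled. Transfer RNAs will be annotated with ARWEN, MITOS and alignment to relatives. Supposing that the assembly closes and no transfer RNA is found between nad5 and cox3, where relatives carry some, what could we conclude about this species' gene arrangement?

A mitochondrial DNA molecule in these worms first sits through a saline wash that is hypotonic for a marine animal. Cells may swell and nucleases may nick the DNA before ethanol stops them, but breakage only costs template. It does not neatly remove or relocate genes.

At extraction, the molecule joins those of 19 other worms, so the assembly could be a composite. However, conspecific worms from one bay should differ mainly by substitutions and repeat number, and mixing those leaves gene order intact. Hiding transfer RNAs would require a structural variant or a misidentified species to dominate the relevant product. That is unlikely given the identification, and substantial mixtures would usually show as double traces or conflicting overlaps.

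During PCR, the molecule repeatedly melts and refolds, so polymerase could skip a hairpin or repeat. Clean loss of several genes is improbable, and would leave them missing from the whole assembly. Likewise, an unusual transfer RNA could escape annotation, although two programs plus alignment make this unlikely for several genes. Finding the same genes elsewhere would largely settle both concerns.

The supported conclusion is that L. spari has a different gene arrangement from those relatives at the nad5 to cox3 boundary, most probably through transfer RNA relocation. Their positions elsewhere in the closed circle would define the new order. Any not found should be reported as undetected, since this would not establish gene loss. Whether the change is unique to this species or shared across its lineage depends on the relatives sampled.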